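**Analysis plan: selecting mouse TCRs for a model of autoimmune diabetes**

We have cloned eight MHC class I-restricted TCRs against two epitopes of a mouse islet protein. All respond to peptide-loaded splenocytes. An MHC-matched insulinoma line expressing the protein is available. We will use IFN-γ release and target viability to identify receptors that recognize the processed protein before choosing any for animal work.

The usual first move would be to keep only receptors that respond to the insulinoma. However, low expression or the line's processing could hide one epitope and eliminate all its TCRs.

We will therefore screen the insulinoma, an antigen-overexpressing derivative and MHC-matched fibroblasts expressing the full-length protein together, with antigen-negative counterparts. A failure will count only where another TCR against the same epitope responds specifically. Otherwise, it will be scored as unresolved. This precaution rests on limited HBV evidence, so we will check whether our calls change with expression or background.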